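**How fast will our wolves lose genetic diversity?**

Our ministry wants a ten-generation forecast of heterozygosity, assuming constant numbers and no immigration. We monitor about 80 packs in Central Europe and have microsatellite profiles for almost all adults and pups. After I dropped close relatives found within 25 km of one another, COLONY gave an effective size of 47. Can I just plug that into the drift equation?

**Best answer:** You would probably overstate the loss. With nearly everyone genotyped, removing kin beyond territory scale can lower estimated Ne by around two-fifths, despite theory predicting an increase. Evidence is limited, so compare several distances yourself and report their sample sizes. Start with one home range, about 10-15 km, and check against pack number, a rough demographic Ne for European wolves.

Then calculate retained heterozygosity as (1 − 1/(2Ne))^10. An Ne of 47 implies losing about 10%, whereas one near your 80 packs implies about 6%.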